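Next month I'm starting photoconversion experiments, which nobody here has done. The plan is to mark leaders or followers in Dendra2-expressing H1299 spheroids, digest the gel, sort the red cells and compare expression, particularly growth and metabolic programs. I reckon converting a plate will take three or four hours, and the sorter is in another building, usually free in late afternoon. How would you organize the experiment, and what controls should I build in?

I would work backward from a booked sort and shorten conversion to about an hour per batch. Over three or four hours, cells can swap positions, and early and late samples will have different histories. Red Dendra2 should easily last the afternoon.

For a 4 pm sort, convert staggered batches from about 11:30 to 2:30, using separate dishes so that the rest stay in the incubator. Mark leaders and followers in different dishes, include both in every batch, and alternate their order. Digest each batch immediately with 1 to 2 mg/ml collagenase plus DNase for about 20 minutes, dissociate briefly with Accutase, and hold on ice. Add a far-red viability dye, and sort with a 100 µm nozzle directly into lysis buffer, then freeze on dry ice.

Use a pilot to find the lowest 405 nm dose that gives clear red signal, checking in z that neighbors stay green. Find targets with dim 488 nm light, since strong blue light also converts Dendra2, and confirm that the sorter has a 561 nm laser.

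The controls I would include are:

- Unconverted and fully converted spheroids set the gates, and an unconverted gel that has been imaged reveals accidental conversion.
- Cells converted at the experimental dose throughout a spheroid, compared with unconverted cells, show expression changes caused by light.
- One digest split between immediate lysis and the longest hold on ice shows the effect of waiting.
- A parallel gel labeled with EdU, cyclin B1 and phospho-histone H3 checks S phase, G2 and mitosis by position without dissociation.

Cells can replicate DNA as followers and move forward during G2, so EdU alone may understate leader division, and growth or metabolic differences may partly reflect cell-cycle phase. This may not hold in H1299, so check whether the G2/S ratio rises toward the tip in that gel. Score S and G2/M genes separately, and if the phase mix differs, sort single cells to compare within each phase.

Take followers from within the strands, because core cells would add hypoxia and quiescence signatures. Expect substantial losses, and plan on low-input RNA sequencing with matched numbers, perhaps 100 to 200 cells per sample, from at least four independent days.

Rehearse the whole day once, including the walk, to learn your recovery. If it is poor or sorter access is unreliable, pooling fewer cells per sample or sorting single cells into plates is better than extending conversion.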